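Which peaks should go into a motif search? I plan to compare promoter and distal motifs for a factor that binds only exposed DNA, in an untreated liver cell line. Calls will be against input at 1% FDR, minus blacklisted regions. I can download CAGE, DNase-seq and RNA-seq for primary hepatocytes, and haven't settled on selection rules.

Best answer: You're contrasting two subsets of one significant list. A list-wide error estimate guarantees neither that the hits will validate nor that failures will be evenly spread.

With your sort of factor, a quarter or more of calls may be in inaccessible chromatin, and these mostly flunk ChIP-qPCR (no one knows why). Nearly all are distal. They would dilute your distal motif, and you might infer that the factor reaches enhancers indirectly.

Use only peaks overlapping DNase-sensitive regions. The hepatocyte map is fine to start with, as it shares your line's lineage. Trim peaks to their most enriched 250 bp and require direct overlap. Check that the rejects have far fewer motifs, and question the map if they don't. Then split the survivors at 500 bp from a transcription start site and search each set separately.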